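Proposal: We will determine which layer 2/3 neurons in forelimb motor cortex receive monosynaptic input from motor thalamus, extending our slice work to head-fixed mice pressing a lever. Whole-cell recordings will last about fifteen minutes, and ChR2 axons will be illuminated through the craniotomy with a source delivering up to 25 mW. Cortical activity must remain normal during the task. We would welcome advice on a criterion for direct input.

Review: This aim moves a familiar question into a new preparation, where it will be tempting to reuse the old criterion. But what a drug spares, and how quickly a response begins, depend on the conditions, so both must be established where they will be used.

Your slice criterion is presumably tetrodotoxin (TTX) followed by rescue with 4-aminopyridine (4-AP). At bath strength, TTX might miss deep neurons and let indirect inputs pass, while an effective block would ruin the task recordings. An arbitrary latency limit could instead reject direct responses delayed by weak light.

I recommend a separate calibration, using an empirical and still unexplained property of the intact cortex: under strong light, TTX alone removes indirect excitatory potentials and leaves direct ones. No 4-AP is needed.

Fix the stimulus at 2 ms and about 20 mW in a 400 µm spot. In roughly 15 cells, record onset latencies, apply 1 mM TTX topically, verify that current injection produces no spikes, and retest. Choose the baseline latency that best divides persistent from abolished responses, expecting about 5 ms. If the groups overlap substantially, retain TTX as a test after the task. Otherwise, classify the behaving animals' cells by latency alone, with the illumination unchanged.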